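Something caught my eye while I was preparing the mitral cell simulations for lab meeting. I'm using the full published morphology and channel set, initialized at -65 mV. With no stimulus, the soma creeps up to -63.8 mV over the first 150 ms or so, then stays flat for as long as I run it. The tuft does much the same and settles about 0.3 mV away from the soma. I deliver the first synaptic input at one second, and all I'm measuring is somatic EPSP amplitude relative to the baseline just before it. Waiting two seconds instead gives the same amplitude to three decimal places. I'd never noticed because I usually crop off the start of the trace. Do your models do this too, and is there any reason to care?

Yes, that's normal in detailed models, and there's no reason to care for your measurement. The -65 mV is only a starting value. The cell relaxes to the voltage where its currents balance, here -63.8 mV, as the membrane charges and the slower channels adjust. The tuft can rest slightly apart because its local balance of currents differs from the soma's.

You've already done the relevant check by doubling the wait and getting the same EPSP. Keep cropping the start, quote -63.8 mV as the resting potential, and say that the model settled for one second before stimulation.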